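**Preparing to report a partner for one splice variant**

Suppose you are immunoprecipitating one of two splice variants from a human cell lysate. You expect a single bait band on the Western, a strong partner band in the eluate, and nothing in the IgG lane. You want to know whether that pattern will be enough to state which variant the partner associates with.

**Possible problem:** The same pattern can arise when the antibody captures the other variant along with partner proteins, which requires no bait. Neither IgG nor a clean Western excludes this. It occurs with one anti-PKM2 antibody in HeLa CHAPS lysates, so check other systems before trusting their specificity.

**Test:** Repeat the antibody and IgG pulldowns with bait-knockout lysate beside wild type. Start with 1 mg of CHAPS lysate in 1 mL and 0.6 µg of antibody or IgG on beads, rotated overnight at 4 °C. Blot eluates and 10 µg inputs for the partner and, with selective antibodies, each variant. Use duplicate membranes for variants that migrate together.

**If the partner persists above IgG in the knockout:** The variant is unresolved, although association with the bait remains possible. Compare inputs for a rise in the other variant, which may exaggerate its capture. Another antibody validated by knockout immunoprecipitation is the first thing to try.

**Decision:** Name the variant only when removing it eliminates the partner from the pulldown while leaving the partner in the input.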